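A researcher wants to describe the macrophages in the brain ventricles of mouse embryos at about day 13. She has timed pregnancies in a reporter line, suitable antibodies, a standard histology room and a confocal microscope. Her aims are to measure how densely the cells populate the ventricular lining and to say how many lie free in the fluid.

**1. Most people would stain cryosections on slides. What is wrong with that?**

Nothing surrounds these cells, so they detach and accumulate on the glass. Surface density comes out too low, and formerly attached cells seem to float. Neither intact heads nor gentle washing can be assumed to prevent this.

**2. How should she prepare and count them?**

She should embed the fixed, unopened brain in agarose and cut vibratome slices of about 500 µm. Crucially, she then drops more agarose onto each slice with minimal prior handling, because slicing has exposed the lumen. She sets the gel under a coverslip, lifts the coverslip, and stains through the gel for CD206 and ZO-1. At evenly labeled depths away from the cut faces, she counts attached cells per area and tallies free cells separately.

**3. How can she tell whether it worked?**

Validation is limited, so she should compare reporter images taken before and after staining. Emptied stretches, clumps or cells on the glass point to movement.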